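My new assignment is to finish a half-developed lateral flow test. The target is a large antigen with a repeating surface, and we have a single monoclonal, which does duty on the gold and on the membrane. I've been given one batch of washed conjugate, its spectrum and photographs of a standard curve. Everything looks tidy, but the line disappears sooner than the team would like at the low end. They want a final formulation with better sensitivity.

What does the antigen encounter first? It travels with the conjugate, then crosses the capture line briefly. Since both use one epitope, a richer coating or more gold could leave the line little to grab. That can happen even with washed conjugate and a multivalent virus, so our tidy spectrum settles nothing.

I shouldn't simply cut back, either. Some such tests are happiest near optical density (OD) 0.5, and others get better until background holds them at 4–6. The picture across labs is mixed and the explanation unproven, so I have to find out which way ours goes.

First I need a reference point. I'll titrate antibody onto OD 1 gold, add salt and note the smallest amount that leaves A540/A620 at about 3, its unaggregated value. Next I'll prepare blocked, washed batches at 0.5, 1, 1.5 and 2 times that amount, scanning each in case the lean ones aggregate.

Then comes the part that matters most. Every batch goes onto strips at OD 0.5, 1, 2, 4, 6 and 8, with volume unchanged and both inherited settings bracketed. I'll log nominal antibody per strip as µg/mL at OD 1 × OD × mL applied.

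Each combination gets at least duplicate blanks and positives, including a weak one in real matrix. From maps of signal and background, I'll pick the strongest stable combination with nothing on the blanks. A winner on the border means I extend the grid.

If lines fade as detector rises, I'll suspect masked epitopes. If diluting a sample darkens its line, I'll suspect the classical hook or the matrix.

Afterward I can try more capture antibody or a different buffer, and ask about a second antibody to a separate epitope, which would need its own titration. Finally, I'll run replicated serial dilutions with both formulations before claiming a better detection limit.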